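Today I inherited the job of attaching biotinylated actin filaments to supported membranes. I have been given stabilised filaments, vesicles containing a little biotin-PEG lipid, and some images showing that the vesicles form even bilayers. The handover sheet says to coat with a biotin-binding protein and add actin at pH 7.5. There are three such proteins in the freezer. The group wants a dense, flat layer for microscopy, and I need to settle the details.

My instinct is to add plenty of salt and trust biotin to do the rest. But a filament has to reach the linker first, and actin is negative, so I must pick the protein and buffer as a pair.

Avidin is positive and attracts actin. I would use 50 mM KCl with it, because 1 M could leave me almost nothing. Native streptavidin is negative and needs 0.5–1 M to screen the repulsion. Neutravidin accepts either 50 mM or 1 M and tends to be less sticky, so I will start there, at 50 mM.

I will saturate with linker, rinse, and add 10–100 nM actin with a cut tip every ten minutes until coverage levels off. After washing with five to ten volumes of the same buffer, I want still lines in TIRF and little waving in widefield.

Density won't tell me what holds them, so I also need a biotin-blocked chamber. These pairings have mostly qualitative support, and I will check both chambers in our actual imaging buffer.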